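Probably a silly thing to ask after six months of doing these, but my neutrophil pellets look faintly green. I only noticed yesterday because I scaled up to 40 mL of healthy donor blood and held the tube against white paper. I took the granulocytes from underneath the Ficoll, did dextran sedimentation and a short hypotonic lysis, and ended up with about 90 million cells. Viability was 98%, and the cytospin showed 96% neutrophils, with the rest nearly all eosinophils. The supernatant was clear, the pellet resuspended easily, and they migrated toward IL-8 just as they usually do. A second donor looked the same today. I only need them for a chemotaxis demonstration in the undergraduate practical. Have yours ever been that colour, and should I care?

Faint green is the normal colour of packed neutrophils. It comes from myeloperoxidase, the abundant haem enzyme that also makes pus green, and your bigger pellet and the white paper simply made it visible. Your yield, viability, purity and migration all describe a good prep, so there is nothing to change or test.

For the practical:

1. Isolate the cells that day and aim to use them within about four hours, as migration declines with age.
2. Hold them at room temperature in calcium- and magnesium-free buffer to limit clumping, then transfer to assay medium just before use.
3. Show the students the pellet against white paper, since it's a rare chance to see an antimicrobial enzyme with the naked eye.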